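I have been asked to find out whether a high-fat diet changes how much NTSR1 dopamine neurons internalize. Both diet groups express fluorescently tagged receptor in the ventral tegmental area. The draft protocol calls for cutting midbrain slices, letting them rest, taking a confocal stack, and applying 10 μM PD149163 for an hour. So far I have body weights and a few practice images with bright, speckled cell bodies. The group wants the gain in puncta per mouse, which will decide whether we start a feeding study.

I should recover and hold every slice in 1 μM SR48692, and remove this reversible antagonist only at imaging. Cutting probably releases neurotensin, which would pull receptors inside during an ordinary rest. That could explain some of those speckles. It leaves a higher starting count and fewer surface receptors, both of which shrink the gain. Worse, if diet changes peptide release, I could mistake a preparation effect for altered trafficking.

Both groups will therefore get antagonist for 30 minutes at 33 °C and throughout room-temperature holding. I will take each baseline in drug-free ACSF at 31–34 °C, add agonist, and image every 15 minutes, judging each slice against its own start. Carryover should not prevent a clear response to 10 μM PD149163, although I won't trust onset rates.

Each diet needs untreated and continuously blocked controls, whose counts should stay level or dip. The benefit has only been described qualitatively, so I will pilot recovery with and without antagonist before using the diet cohorts.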